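Reading "formalin-fixed, paraffin-embedded" on a slide, you might hastily decide that its fluorescent protein is dark and must be found with antibodies. Strongly expressing cells can actually remain visible once the wax is removed, probably because they contain so much protein that they can afford heavy losses.

A similar snap judgment rejects alkaline DNA extracts for sequencing, since alkali unzips the double strands that library preparation requires. After clean-up, however, certain extracts perform about as well as those made by a much slower method. How enough usable DNA gets through is unexplained.

Each workaround is adopted to avoid a total loss that need not occur.

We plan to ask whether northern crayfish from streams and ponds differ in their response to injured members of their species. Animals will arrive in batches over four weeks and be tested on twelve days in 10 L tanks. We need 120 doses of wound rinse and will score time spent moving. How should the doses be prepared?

The schedule invites another workaround, based on the belief that stored material is spent. The cases match in reasoning, with no common chemistry implied.

- **Feared step:** embedding, alkali and, here, freezing.
- **Sufficient remainder:** some fluorescence, some usable DNA and some alarm odor.
- **Expensive detour:** antibodies, slow extraction and a new donor daily.

That last detour quadruples the animals killed, and could disguise donor differences as habitat differences.

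Frozen rinse can provoke alarm after roughly a month, even at one donor per 10 L. Collect 100 mL from each of three donors, filter, pool, and promptly store daily aliquots at −20°C. Tenfold dilution after thawing provides 150 doses of 20 mL. Use each aliquot within 3.5 hours. Because not every lab finds freezing harmless, test the batch against water before starting and in every week of trials.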